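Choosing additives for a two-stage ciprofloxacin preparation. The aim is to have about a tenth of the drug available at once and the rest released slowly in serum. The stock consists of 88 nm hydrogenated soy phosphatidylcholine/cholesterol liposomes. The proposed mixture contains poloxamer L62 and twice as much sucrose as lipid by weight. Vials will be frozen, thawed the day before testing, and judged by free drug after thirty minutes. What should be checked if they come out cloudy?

Both additives need changing. In bench experience, poloxamer L62 leaves agglomerated lipid despite sucrose, as do poloxamer L44, polysorbate 80, sorbitan monolaurate, and sorbitan monooleate. Separately, a 2:1 sucrose ratio lets samples cloud soon after thawing.

Remake the mixture at pH 6.0 with 12.5 mg/mL drug and 90 mg/mL sucrose, about 4:1 sucrose to lipid. Add 0.05% polysorbate 20, which thaws clear and frees about a tenth of the drug. Mix, wait thirty minutes, and freeze 1 mL portions in liquid nitrogen. Keep unfrozen and surfactant-free frozen controls. Thaw at room temperature, vortex, and test promptly, because drug crystals can form outside the vesicles within a day.

A thirty-minute reading alone would count the burst as ongoing release and hide the slowing caused by freeze-thaw. Measure percent free drug at zero (R0) and thirty minutes (R30) in 50% serum at 37°C. Calculate 100 × (R30 − R0)/(100 − R0), expecting roughly half the unfrozen value.

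Accept the remade batch on its clarity, its burst, and that corrected rate.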